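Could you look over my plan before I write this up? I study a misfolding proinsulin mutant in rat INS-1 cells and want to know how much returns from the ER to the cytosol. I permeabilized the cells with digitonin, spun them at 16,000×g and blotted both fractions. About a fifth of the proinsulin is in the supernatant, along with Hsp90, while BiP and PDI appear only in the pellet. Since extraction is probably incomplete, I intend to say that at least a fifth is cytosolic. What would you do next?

Spin that supernatant at 100,000×g for 30 minutes at 4°C before quoting a number. Small transport vesicles stay suspended at 16,000×g and can carry proinsulin with little BiP or PDI. Your fifth is therefore an upper bound on the free protein extracted, and vesicles could explain a little of it or all of it.

Blot every fraction, confirming that the vesicle marker ERGIC-53 leaves the final supernatant while Hsp90 stays. Then treat both supernatants with trypsin, with and without Triton X-100. Free proinsulin should disappear without detergent, whereas enclosed proinsulin disappears only with it.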